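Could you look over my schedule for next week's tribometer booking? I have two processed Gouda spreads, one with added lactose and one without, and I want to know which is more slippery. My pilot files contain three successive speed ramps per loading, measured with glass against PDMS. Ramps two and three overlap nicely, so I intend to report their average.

Report ramp one instead. Sliding seems to break the emulsion and deposit fat, so overlapping later ramps may both describe damaged spread. Friction falls by different amounts in different recipes, which could hide your lactose effect.

Load fresh spread for every replicate, rest it equally and skip running-in. Record three ascending ramps, then average the first ramps across loadings at each speed, with standard deviations. Average the second and third separately to judge shear stability. The fat film is unconfirmed, so check with a Newtonian oil whether fresh pins drift similarly.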